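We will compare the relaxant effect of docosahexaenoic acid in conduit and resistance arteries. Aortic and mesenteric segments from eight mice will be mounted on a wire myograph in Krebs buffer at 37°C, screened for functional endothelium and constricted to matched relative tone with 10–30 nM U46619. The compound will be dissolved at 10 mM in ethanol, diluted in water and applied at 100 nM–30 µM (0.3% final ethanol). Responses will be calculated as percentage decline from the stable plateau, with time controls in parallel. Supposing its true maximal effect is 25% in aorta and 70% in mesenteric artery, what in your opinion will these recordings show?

Cumulative dosing on a myograph works best with water-soluble drugs that stay at their nominal concentration and need no active solvent. Docosahexaenoic acid meets these conditions only partly, so both solvent and delivery deserve a look.

Ethanol at 0.3% is about 50 mM, enough to affect vascular tone, and time controls will capture this only if they receive vehicle. However, erasing a 45-point difference would require a large effect selective for one vessel. A rough expectation at this concentration is a shift of a few points, perhaps up to ten. That matters somewhat for the smaller aortic response but is unlikely to alter the comparison.

The fatty acid can also aggregate in aqueous dilutions, adsorb to surfaces and oxidise. At pH 7.4 it is partly ionised, however, and its six double bonds make it much easier to disperse than a long saturated acid. The top dose comes essentially from the ethanol stock, and both vessels face similar bath losses. With fresh, well-mixed dilutions, these losses should mainly shift apparent potency, leaving the ranking intact.

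The recordings should therefore show concentration-dependent relaxation, clearest in the micromolar range, reaching roughly 25% in aorta and 70% in mesenteric artery, provided 30 µM is near maximal. The time controls should remain close to their plateau, and giving them matching ethanol additions will allow any small solvent contribution to be subtracted. The greater relaxation of the resistance artery should be clear.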